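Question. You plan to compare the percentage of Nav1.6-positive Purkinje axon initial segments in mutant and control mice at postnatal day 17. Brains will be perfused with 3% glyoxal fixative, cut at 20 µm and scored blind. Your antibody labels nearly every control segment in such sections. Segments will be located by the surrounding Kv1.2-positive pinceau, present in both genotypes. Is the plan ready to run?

Model answer. The plan treats a failure to bind as absence, which is unsafe whenever a target's recognition site may be covered. On blots, for example, one antibody underreads the lipid carrier ApoE when it bears sialic acid, possibly because the sugar obstructs binding.

For a false deficit to arise here, segments containing channel must fall below detection. That can happen with paraformaldehyde or a weak antibody, probably through masking and low signal, and it can affect one genotype more than the other.

However, this tissue is fixed in glyoxal, and the antibody finds nearly all control segments. These are the conditions under which the count works. The pinceau also avoids the confusion caused by abundant ankyrin-G in the granule layer. Run the plan as written, and report for each animal 100 × Nav1.6-positive segments / Kv1.2-identified segments.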